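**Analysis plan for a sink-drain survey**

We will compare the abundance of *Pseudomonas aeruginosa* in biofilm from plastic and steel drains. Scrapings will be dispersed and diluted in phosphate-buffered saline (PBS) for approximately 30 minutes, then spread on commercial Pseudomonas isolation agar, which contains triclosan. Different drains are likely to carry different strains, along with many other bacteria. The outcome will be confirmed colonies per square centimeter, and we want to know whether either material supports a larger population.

Counts of this species on triclosan agar depend on how the cells were handled. In young broth cultures, PBS handling causes a strain-dependent undercount on LB-triclosan despite intrinsic resistance. The loss can be smaller on commercial isolation agar, but can still occur. For drain biofilm it is a risk, and it could mimic an effect of pipe material.

Our default will therefore be Vogel–Bonner minimal (VBM) agar without triclosan. We will first plate uninoculated drain material that is free of *P. aeruginosa*, because VBM may not suppress its other organisms.

We will also spike that material with each of several drain isolates and process it in both PBS and LB, in three independent runs. Full dilution series will go onto both agars. Portions of real scrapings will be plated on both as well, since spiked cells may behave differently from biofilm.

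If counts match and fall tenfold per dilution, isolation agar will be acceptable. If its counts drop, we will not rely on LB processing, which is unproven for mixed samples. We will instead analyze VBM counts, identifying colonies to exclude any background growth.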